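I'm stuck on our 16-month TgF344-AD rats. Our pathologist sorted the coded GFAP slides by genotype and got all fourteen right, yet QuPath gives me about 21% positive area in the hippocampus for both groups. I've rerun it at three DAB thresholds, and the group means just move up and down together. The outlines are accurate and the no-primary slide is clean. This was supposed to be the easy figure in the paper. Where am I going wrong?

You're probably measuring accurately, but percent area misses what your pathologist sees. Fourteen correct calls is strong evidence of a difference, and clustered, hypertrophic astrocytes can cover the same area as evenly spread, fine ones. Ask what gave it away, then measure that:

- If it was clustering, my best bet, size-filter your existing mask to drop isolated astrocytes, and report clustered and total area by subregion. GFAP loss between plaques can offset gains around them in some amyloid mice, but may not in rats, so check the overlays. You can also compare variation in positive area across 100 µm tiles, or GFAP near and far from plaques.
- If cells were thicker or darker, measure process width or optical density, remembering that DAB is only semiquantitative.
- If it was one subregion or the cortex, annotate that separately.

Visible plaques could also have revealed genotype, so ask about those. Fix the metric before rerunning coded slides, with one value per rat. A blinded 0 to 3 reactivity score is a publishable fallback, reported alongside the unchanged area.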